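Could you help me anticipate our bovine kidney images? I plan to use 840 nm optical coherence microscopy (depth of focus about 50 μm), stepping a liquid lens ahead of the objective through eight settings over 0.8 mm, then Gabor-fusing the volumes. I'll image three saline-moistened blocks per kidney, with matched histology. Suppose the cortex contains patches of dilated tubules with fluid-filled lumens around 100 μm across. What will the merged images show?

I'll start with the source of contrast. Tubular epithelium and interstitium scatter 840 nm light, whereas clear luminal fluid scatters very little. A dilated tubule should therefore look like a dark space with a brighter wall, unless it contains casts or debris.

I wonder whether refocusing could blur that away. Eight settings over 0.8 mm put the foci about 115 μm apart, more than twice the depth of focus, so some depths will never be sharply focused. The liquid lens can also add aberration and slightly change magnification. But a 50 μm depth of focus implies lateral resolution of a few micrometres, worsening to roughly 10 μm between foci. Blur would need to approach 50 to 100 μm to hide these lumens. I'd expect softer cellular detail and some brightness banding, with the cavities preserved. Fusion weights each volume around its focal depth, so it should not fill in a space that is dark in all of them.

Then I consider what cutting and moistening do. Isotonic saline limits drying and adds almost no scattering, although its surface can produce glare. Without perfusion, normal tubules tend to narrow as their cells swell, and tubules opened by the blade may drain or fill with saline. Lumens that remain fluid-filled at around 100 μm will still be obvious. Histological processing will shrink them somewhat, so I'd match patches by position and shape.

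Finally, cortex scatters strongly, and refocusing cannot restore light lost on the way down. I'd estimate useful contrast through roughly the first 0.3 to 0.5 mm.

I expect the merged images to show clusters of dark, round or oval lumens about 100 μm across, elongated where sectioned lengthwise, within brighter, finely textured cortex. They should correspond to the dilated patches on histology, appearing clearest near the surface and fading towards the bottom of the volume.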